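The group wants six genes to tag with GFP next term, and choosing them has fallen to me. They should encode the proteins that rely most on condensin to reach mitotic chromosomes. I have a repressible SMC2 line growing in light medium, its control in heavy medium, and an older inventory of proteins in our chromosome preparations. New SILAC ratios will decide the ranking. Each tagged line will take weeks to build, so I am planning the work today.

Most people would pool equal cell counts, purify chromosomes once and pick the six lowest ratios. But condensin-depleted chromosomes seem to survive purification poorly, and I should expect only about half the control recovery. Proteins that bind normally would then look dependent, and I could spend weeks tagging them. Dividing by H4 would shift every log ratio equally without changing the order, and could make unchanged contaminants look enriched. I need equal amounts of chromosomes in the tube before I rank anything.

1. I will pick a repression time that still permits about 80% mitotic cells, even if some SMC2 remains, because interphase nuclei contaminate the preparation.
2. I will isolate light and heavy chromosomes separately with identical handling. Pooling about three preparations of each will smooth out variation, and extra mutant flasks will cover the losses.
3. I will read each pool's DNA concentration c with PicoGreen, in the linear range and before any SDS buffer goes in.
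4. I will choose a mass m that the smaller pool can provide, combine volume m/c from each, and process them together thereafter. This is the step that removes the recovery bias.
5. I will check that every core histone is near one, then rank by log2(R_protein/R_H4), with R as light/heavy. The other condensin subunits should drop selectively.

If the histones are still uneven, I will repeat the DNA assay and consider real histone loss before relying on H4. Lower DNA yield per mitotic cell with unchanged micrococcal nuclease ladder spacing would point to poor recovery.

Separate isolations have separate errors, so a modest decrease earns a place only if it recurs in independent pools. The case for fragility is indirect and comes from one cell line, and I will see only the chromosomes that survive. Where we have antibodies, I will stain intact cells before ordering constructs.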